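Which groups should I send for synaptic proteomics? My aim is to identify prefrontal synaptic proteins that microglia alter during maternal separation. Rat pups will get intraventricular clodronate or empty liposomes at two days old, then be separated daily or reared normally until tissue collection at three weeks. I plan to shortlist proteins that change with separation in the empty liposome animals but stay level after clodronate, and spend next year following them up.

Best answer: Send saline-injected and uninjected animals from both rearing conditions as well. Your shortlist assumes that pups given empty liposomes have ordinary microglia. In fact, injection at two days reduces the fraction of amoeboid microglia in frontal cortex a day later relative to saline, although no such shift is detectable at ten days. The consequences for synapses remain an open question. Some candidates might respond only when separation is combined with liposomes, or with anesthesia and injection, and your filter would pass them anyway.

For each protein, estimate separated minus normally reared abundance within all four treatments, accounting for litter. Test the differences between those estimates directly, with enough animals to do so. Empty liposomes against saline addresses the vehicle, saline against no injection addresses the procedure, and clodronate against empty liposomes addresses depletion. If instrument time is short, bank the extra tissue for targeted assays of your hits.

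Where the separation effect is clearly stronger with liposomes than saline, retest using a liposome-free depletion method. Spend next year on changes that clodronate prevents and that also occur in uninjected pups.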